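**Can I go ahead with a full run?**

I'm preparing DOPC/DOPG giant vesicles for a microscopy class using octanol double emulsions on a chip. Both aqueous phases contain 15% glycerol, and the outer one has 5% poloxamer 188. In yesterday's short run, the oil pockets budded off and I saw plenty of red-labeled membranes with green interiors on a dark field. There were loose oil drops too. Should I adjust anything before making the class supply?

**Best answer:** Keep your recipe. The concern with 5% poloxamer arises in preparations lacking glycerol, where vesicles can burst as the octanol pulls away. Even there, labs have mixed experiences, and 0.1% w/v is something to try after seeing rupture.

Your solutions include glycerol, with which 5% is a customary working level. Green interiors against darkness show that the contents stayed in, and loose oil is the normal by-product of budding. Make the full batch, and check an aliquot for dye-filled vesicles before class as you normally would.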